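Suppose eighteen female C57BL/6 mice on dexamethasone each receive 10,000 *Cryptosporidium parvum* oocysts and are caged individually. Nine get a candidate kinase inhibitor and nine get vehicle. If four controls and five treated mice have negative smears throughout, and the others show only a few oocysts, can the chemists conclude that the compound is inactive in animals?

The mean control count is p × a, where p is the fraction shedding and a is the average among shedders. No drug can remove more than that.

In this model, single housing lowers shedding frequency and counts alike. The product therefore approaches the detection floor, where active and inactive compounds look similar.

Housing in fours gives reliable shedding, but within-cage correlation ρ multiplies the variance of an arm's mean, and hence the mice needed, by 1 + 3ρ.

Withhold the verdict. Retest in fours, sampling each mouse, randomizing several cages per arm and comparing cage means.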